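Does a good positive control prove that a stain finds everything?

Directly labelled antibodies against cytokeratin, a marker of tumour cells in blood, perform well on strongly expressing test cells. They nevertheless miss most weakly expressing cells, which need an amplified stain to be counted.

An antibody used to distinguish two variants of an immune receptor works well on donor cells. Engineered cells carrying the recognised variant can still stain faintly and be assigned the other, probably because their receptors are sparse.

In each, an easy target vouches for a test that harder ones fail.

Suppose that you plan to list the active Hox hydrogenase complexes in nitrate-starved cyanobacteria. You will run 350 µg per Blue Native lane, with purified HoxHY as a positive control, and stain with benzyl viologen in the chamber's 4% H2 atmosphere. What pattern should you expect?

A single control cannot speak for forms with greater requirements, which may stay blank. Stained HoxHY would be your bright test cell. Expect an incomplete pattern, possibly lacking a major complex, probably because some forms need more hydrogen. The evidence covers just one enzyme. Since hydrogen pressure can determine which bands exist on the gel, proceed as follows.

1. Add a deletion lane, and seal the gel in anoxic 1 mM benzyl viologen.
2. Flush with 100% H2 at the vented station and keep it under that gas.
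3. Photograph, without admitting air, until no new bands appear.
4. Compile your list from this gel, using a matched chamber-gas duplicate only for comparison.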